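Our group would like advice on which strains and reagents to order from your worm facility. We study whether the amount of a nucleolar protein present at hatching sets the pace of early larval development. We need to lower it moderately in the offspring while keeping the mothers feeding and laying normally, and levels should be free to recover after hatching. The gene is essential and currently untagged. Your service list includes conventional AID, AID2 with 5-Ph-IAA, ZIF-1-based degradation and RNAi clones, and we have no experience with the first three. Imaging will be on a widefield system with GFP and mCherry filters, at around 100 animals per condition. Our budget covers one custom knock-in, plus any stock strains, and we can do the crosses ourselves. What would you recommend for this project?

I'd recommend AID2, with your one knock-in spent on an AID*::GFP tag at the endogenous locus. Cross it to a germline TIR1(F74G) strain, preferably driven by sun-1, which also acts in early embryos, or otherwise mex-5. Avoid gld-1 here, since it can leave hatchling levels unchanged even at high doses. This lets you tune the level at hatching by dose while sparing the mothers' soma, and the larval soma has no ongoing TIR1 expression to block recovery. AID2 also has less ligand-independent degradation than conventional AID, which matters for a modest change in an essential protein.

Order that strain, a somatic eft-3p::TIR1(F74G) strain as backup, N2, 5-Ph-IAA and a little 5-Ph-IAA-AM. Check that the TIR1 insertions are on a different chromosome from your gene and carry no green reporter. Put the tag at the terminus away from known domains and targeting signals, and confirm normal nucleolar localization, brood size and growth in homozygotes.

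For the pilot, put young adults on 0, 0.005, 0.05, 0.5 and 5 µM 5-Ph-IAA for 12 to 24 hours at 20°C, keeping the plates dark. Wash the eggs onto ligand-free plates and measure GFP at hatching and a few hours later. Aim for up to a 30 to 50% reduction with normal pumping, laying and hatching, but don't dismiss 10 to 15%. That much less ribosomal protein can slow early growth, though your protein may differ. Widefield should be adequate if you measure head nucleoli, away from gut autofluorescence, at fixed exposure. Include solvent-only and ligand-treated no-TIR1 controls, spread your 100 animals over three days, and time development from each animal's hatching. Measure growth within the first six hours or so, since recovery during L1 can hide the effect. Record hatch length too, since smaller larvae could confound the result.

The main risk is that embryonic synthesis restores the protein before hatching. If so, or if laying suffers, use the somatic strain and treat isolated eggs with eggshell-permeable 5-Ph-IAA-AM. Recovery after washout can be slow, so measure it. Conventional AID with IAA generally reverses faster and is the alternative if that becomes limiting. With conventional sun-1p::TIR1, start around 250 µM IAA for 24 hours from L4 at 25°C.

Diluted maternal RNAi is a cheap first look while the knock-in is made, but it persists into larvae and affects mothers. I'd skip ZIF-1, which is harder to titrate.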